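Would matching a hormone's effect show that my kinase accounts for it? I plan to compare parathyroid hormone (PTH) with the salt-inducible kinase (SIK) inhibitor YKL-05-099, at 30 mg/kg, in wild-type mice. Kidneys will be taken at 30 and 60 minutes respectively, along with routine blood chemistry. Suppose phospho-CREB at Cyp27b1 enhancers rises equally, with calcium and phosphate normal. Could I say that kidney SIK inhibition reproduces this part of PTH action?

Best answer: You're equating what a compound does with what its target does, in a system where another process controls the same readout. If the compound moves that process too, the target inherits its contribution. An inhibitor that stops amyloid clusters forming on fibrils misleads in this way, because it also disarms clusters made elsewhere, and the fibrils appear to have produced them all.

Here the other process is the mouse's own PTH secretion. Your groups might match because both had a pulse of hormone, leaving you with an inflated role for kidney SIKs.

YKL-05-099 can raise serum PTH even with calcium and phosphate unchanged, and that is the probable source of its phospho-CREB response. Other labs don't always find an acute rise, so measure it before concluding anything. Cover 30 minutes to 24 hours, especially one and three hours, and include FGF23, which suppresses the gene. Add SK-124, an inhibitor from another chemical family that can recruit the coactivator CRTC2 without lifting PTH or phospho-CREB. Verify that recruitment, so that its negative result means something. If phospho-CREB then increases only with PTH and the drug that raises PTH, call the effect probably indirect.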